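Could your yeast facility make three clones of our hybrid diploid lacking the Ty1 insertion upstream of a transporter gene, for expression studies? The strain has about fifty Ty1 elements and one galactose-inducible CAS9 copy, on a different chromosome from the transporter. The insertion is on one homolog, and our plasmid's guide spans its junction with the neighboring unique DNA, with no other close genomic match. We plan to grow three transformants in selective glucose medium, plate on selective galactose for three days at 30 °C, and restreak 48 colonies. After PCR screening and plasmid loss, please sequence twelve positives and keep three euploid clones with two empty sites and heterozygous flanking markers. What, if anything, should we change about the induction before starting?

The guide spans a junction found only on the insertion-bearing homolog, so Cas9 should leave the other copy intact as a repair template. Copying its empty site removes the target, whereas accurate rejoining or repair from an uncut sister restores it for another round. Sustained induction therefore favors the outcome you want.

Glucose maintains growth before editing, but it also delays the galactose response. That would matter for a short pulse, and much less over three days on plates, so I see little gain from a raffinose step. Galactose is also the carbon source and could alter transporter expression, but that effect should fade during restreaking and plasmid loss. Selection keeps the guide present, and CAS9 sits on another chromosome, so repair at the target should not remove it.

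The cut does expose Ty sequence on one side, with about fifty other elements available as misleading partners. Some cells may acquire rearrangements, lose the chromosome or become homozygous out to the telomere. Divergence between the hybrid's homologs could increase that share. However, the other end is unique and can pair with the intact homolog, and a gentler induction would produce the same broken ends while leaving more cells uncut.

Several of those unwanted outcomes would look like success by PCR, since one empty site amplifies much like two. Your sequencing criteria already address this. Read depth exposes chromosome loss and large deletions, while heterozygous markers on both sides exclude long tracts of homozygosity. Colonies may be mixed because cutting can occur after the first divisions, but restreaking resolves that. Needing only three of twelve sequenced positives leaves reasonable room for rejects.

I would run the induction unchanged. The one precaution I would take is to keep track of which transformant each colony came from and, where possible, retain one finished clone from each, so that a stray mutation cannot masquerade as an expression effect in all three. I am fairly confident that this will deliver your clones, though less sure of the exact fraction that will pass, because that depends on how similar the homologs are around the insertion.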